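Dear colleague,

Biotin tagging lets researchers fish one cell type's proteins out of fixed brain slices. Slices stained to check the tagging often get discarded as spoiled. Yet with the stain Deep Space Black, they give much the same protein profile as unstained ones, probably because hot detergent uncovers the firmly attached tag. People can lose good material just by believing that a treatment has ruined it.

That brings me to your project.

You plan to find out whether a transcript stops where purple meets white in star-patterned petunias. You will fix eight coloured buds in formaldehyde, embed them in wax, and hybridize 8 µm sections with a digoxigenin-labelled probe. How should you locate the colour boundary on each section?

Your choice turns on whether something visible beforehand is still there after harsh processing. We tend to underestimate that, since a remnant can be enough to see. Your sections are the brain slices, and embedding is the supposedly ruinous stain. Write off their colour, and you must match shrunken slices to pictures of curved petals, which could invent an offset or hide one.

In snapdragon, magenta and yellow patterns can persist in wax, for unknown reasons. Unlike the biotin tag, they don't last to the end, but vanish during dewaxing and the steps that follow. I only suspect that petunia behaves similarly, so embed a trial petal without eosin, cut across the boundary, and inspect it unstained under brightfield. If the pattern matches fresh tissue, photograph every section before dewaxing. Photograph the same fields after hybridization, and align each pair by its veins. Keep pictures of the fresh petals in case the trial is blank or smeared.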